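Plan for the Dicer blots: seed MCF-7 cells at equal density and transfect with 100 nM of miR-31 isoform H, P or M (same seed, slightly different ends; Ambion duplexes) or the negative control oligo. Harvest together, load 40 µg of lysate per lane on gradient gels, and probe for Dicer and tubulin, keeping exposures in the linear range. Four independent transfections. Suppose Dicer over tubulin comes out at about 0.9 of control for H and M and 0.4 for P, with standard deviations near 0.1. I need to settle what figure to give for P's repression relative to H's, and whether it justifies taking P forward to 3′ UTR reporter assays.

Let's start at the tube and follow the oligo. Could P simply be a better preparation? We have one supplier and nearly identical duplexes, so chemistry and uptake should be similar. At 100 nM we're probably on the flatter part of the dose response, and turning 60% repression into 10% would take a severalfold shortfall in active material in both H and M. Ordinary synthesis variation is much smaller than that. Once inside, the different ends may change which strand Argonaute keeps. That could contribute to the effect, so our claim is about these mimics, with the mechanism still open.

Now we follow Dicer. Some comes from untransfected cells, and some was made before the mimic arrived. Both tend to soften repression. Losses during lysis and transfer should be similar between lanes, and linear exposures let tubulin correct for loading. Nothing there is likely to manufacture a repeatable drop to 0.4 for P alone.

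The last step is the arithmetic, where we do need care. Dividing 60% repression by 10% gives sixfold, but H's repression has a standard error of about five points and a 95% interval of roughly minus 6% to plus 26%. With a denominator compatible with zero, that ratio has no useful upper limit. The difference is much better behaved, at 50 points with a standard error of about seven.

So we report that P lowers Dicer by about 60% and H by about 10%, a difference of 50 percentage points with a rough 95% interval of 33 to 67. Equivalently, P leaves about 0.44 times as much Dicer as H. We leave out "sixfold", and we do take P forward. Testing wild-type and site-mutated Dicer 3′ UTR reporters, with H and M alongside, will tell us whether the effect is direct.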